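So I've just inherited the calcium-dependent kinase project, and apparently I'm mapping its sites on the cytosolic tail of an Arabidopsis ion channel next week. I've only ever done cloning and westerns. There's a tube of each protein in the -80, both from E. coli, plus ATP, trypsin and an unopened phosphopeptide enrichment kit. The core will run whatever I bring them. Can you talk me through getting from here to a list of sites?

You'll mix the proteins with ATP and calcium, digest them, enrich the phosphopeptides and let the core identify the sites. Check both proteins on a gel first, and send the core your exact construct sequences, asking whether trypsin will cover the tail or you need a second protease.

Try 5 µg of tail and 0.25 µg of kinase in 50 µL of 25 mM Tris pH 7.5, 10 mM MgCl2, 0.5 mM CaCl2, 1 mM DTT and 200 µM ATP, for 30 minutes at 25 °C. Pilot it this week on a Phos-tag gel, where a shifted tail confirms activity. If nothing shifts, try more kinase and look for autophosphorylation.

Run triplicates with and without kinase, all containing ATP, plus a no-ATP control. Protein from E. coli can give phosphosites without added kinase, sporadically enough for one control to miss them. Not every preparation does, so check yours by taking every tube through the steps below.

Denature in 6 M urea, reduce with 5 mM DTT, and alkylate with 15 mM iodoacetamide in the dark, allowing 30 minutes each at room temperature. Dilute below 1 M urea with 50 mM ammonium bicarbonate and digest overnight at 37 °C with 1:50 trypsin by weight. Acidify, desalt on C18, save a tenth unenriched and put the rest through the kit. Alternatively, many cores will digest a Coomassie band, which is easier first time.

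Ask the core to inject controls first, search for phosphorylated serine, threonine and tyrosine, and report peak areas in every run. Keep sites with localisation probability above 0.75 that reproducibly exceed the controls, then confirm your favourites with alanine mutants.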